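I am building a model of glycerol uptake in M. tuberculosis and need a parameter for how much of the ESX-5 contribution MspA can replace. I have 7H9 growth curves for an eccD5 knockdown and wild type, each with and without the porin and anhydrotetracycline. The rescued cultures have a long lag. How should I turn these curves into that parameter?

Such curves can reflect metal inhibition as well as uptake. The zinc and copper in 7H9 can each slow an MspA-expressing knockdown, even unrepressed, while wild type with MspA grows normally. Normalising to wild type therefore leaves your parameter too low.

Collect new curves in a base mixed without either metal, since removing copper alone is insufficient. Standard iron can stay. Check that the unrepressed porin and vector strains grow alike, then fit using only that medium. The evidence covers just one strain, so confirm with separate metal add-backs.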